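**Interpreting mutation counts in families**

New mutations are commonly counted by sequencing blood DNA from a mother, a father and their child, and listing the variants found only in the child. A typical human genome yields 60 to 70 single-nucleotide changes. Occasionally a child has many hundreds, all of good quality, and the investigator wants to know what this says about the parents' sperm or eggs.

Plot the calls by position before inferring anything. If they crowd into one region, check whether either parent lacks heterozygous genotypes there compared with other samples. A blood clone carrying a deletion can hide a haplotype that the parent still transmits, so inherited variants look new. Parental depth may pass filters, and retesting the child merely confirms variants that really are present. Where a parent has lost heterozygosity, mask the region and recount. A remainder appropriate to the parents' ages gives no evidence of germline hypermutation, which would raise counts throughout the genome.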